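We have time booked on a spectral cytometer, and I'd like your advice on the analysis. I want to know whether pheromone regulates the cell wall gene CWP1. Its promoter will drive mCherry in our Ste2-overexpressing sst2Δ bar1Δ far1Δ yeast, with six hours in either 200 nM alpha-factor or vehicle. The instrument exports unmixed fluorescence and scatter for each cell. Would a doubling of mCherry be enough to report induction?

No. In your strain, pheromone can double or triple reporter protein even from constitutive promoters, probably by changing cell size and shape. Unmixing leaves that extra protein in the signal.

Give a matched TDH3-mCherry strain the same treatments, with reporter-free cells supplying autofluorescence for each. If TDH3 brightens, dividing every cell's mCherry by its side scatter may remove the increase. Recompute treated over untreated and check that TDH3 is now close to one. Report induction only if CWP1 rises beyond that control and its reporter mRNA rises too.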